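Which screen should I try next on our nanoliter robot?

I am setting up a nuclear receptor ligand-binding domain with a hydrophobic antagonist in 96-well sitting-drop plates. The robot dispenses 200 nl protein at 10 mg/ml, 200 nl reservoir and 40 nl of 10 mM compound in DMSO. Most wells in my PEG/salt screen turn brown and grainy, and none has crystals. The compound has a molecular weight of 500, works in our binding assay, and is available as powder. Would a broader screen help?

Test the compound's solvent before buying another screen. Your wells start at 10 mM × 40/440, or about 0.9 mM antagonist, with only 9% DMSO. That little DMSO often cannot keep a hydrophobic molecule dissolved in salt solution, and the precipitate can prevent crystallization. Your binding assay probably uses far less compound, so it would give no warning.

1. Mix 250 µl Cremophor EL (also sold as Kolliphor EL), 245 µl ethanol, 400 µl PEG 400, 100 µl water and 5 µl of 1 M Tris-HCl pH 8.0. Cremophor is a surfactant, and its micelles probably go on carrying the compound after dilution.
2. Make a fresh 10 mM stock in this mixture from powder. You need 100,000 divided by the molecular weight in microliters per milligram, which for you is 200 µl.
3. Dispense protein and reservoir as before, followed by 40 nl of the new stock. This is the same ratio as 0.2 µl into a 2 µl manual drop. The liquid is viscous, so check that the robot delivers it.
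4. Put DMSO drops in neighboring positions. For each solvent, include wells lacking protein and wells lacking antagonist, then seal and incubate normally.
5. Read those controls first. Grains that form without receptor indicate insoluble antagonist. Grains that form without antagonist suggest that the receptor dislikes the vehicle or that reservoir.
6. When you have diffraction data, look for the antagonist in an omit map. Micelles may reduce its free concentration, and crystals alone do not prove binding.

Diluting your present stock is tempting, but it can cost occupancy, so leave that until after the solvent change. This mixture is not widely validated or known to be optimal, which is why the DMSO wells matter. Any compound that already gives you a complex from DMSO can stay in it.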